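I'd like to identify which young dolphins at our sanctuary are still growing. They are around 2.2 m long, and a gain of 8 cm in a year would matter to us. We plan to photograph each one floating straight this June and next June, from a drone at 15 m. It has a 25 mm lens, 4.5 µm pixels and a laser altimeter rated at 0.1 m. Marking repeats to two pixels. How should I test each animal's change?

Raise your flights to about 45 m first, because at 15 m measurement noise could be as large as the growth.

Length inherits the percentage error in height. With tilt and bad returns over water, your laser's effective error may be near 0.35 m. At 15 m, that gives a standard deviation of about 5 cm per length, or 7 cm for a difference between years. At 45 m, even with coarser pixels, expect roughly 2.5 and 3.5 cm, with similar mean accuracy.

The evidence behind that height error is slim, so check bias and spread using a floating target of known length at 15, 30 and 45 m. Calibrate the lens, correct for tilt if the laser is fixed to the airframe, and smooth spikes from its log.

Each June, average n separate hovers per dolphin, with the rostrum and fluke notch visible. Calculate the standard error of growth as √(SD₁²/n + SD₂²/n), using each year's standard deviation between hovers, and report a Welch confidence interval. Remeasure the target annually so that calibration drift cannot pass for growth.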